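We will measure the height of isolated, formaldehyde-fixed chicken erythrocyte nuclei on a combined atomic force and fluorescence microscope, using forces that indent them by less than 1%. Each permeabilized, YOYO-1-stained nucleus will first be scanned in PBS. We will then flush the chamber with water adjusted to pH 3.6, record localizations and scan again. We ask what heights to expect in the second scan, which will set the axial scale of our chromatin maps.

Compression by the tip is the standard criticism, but it is negligible at these forces. My attention goes to the flush, which changes the specimen's chemistry within seconds, between two measurements meant to describe the same object. Fixed material can respond to such a step with a real change in size, and simple physical reasoning may not even give its direction.

One might expect unchanged heights because of the crosslinking, or greater ones because the salt is gone. Yet formaldehyde-fixed human nuclei treated this way lose about 40% of their volume inside ten minutes. I would therefore suspect lower heights, by around 16% if the contraction were similar and uniform. The cause is not established, and erythrocyte chromatin is already very compact, so this is no firm prediction. If it holds, your maps will be scaled to shrunken nuclei and will overstate how densely the DNA is packed.

I recommend replacing the flush with a slow fall in pH, which leaves human nuclei much less distorted and produces better localization data. After the first scan, seal the sample in fresh PBS containing glucose oxidase at 0.5 mg/ml, catalase at 40 µg/ml and 10% glucose. Give it three to five hours to near pH 3.7, as measured in a parallel chamber. Record the localizations, then open the chamber and rescan the same nuclei. If the approach carries over, heights and footprints should stay close to their PBS values, and you should confirm this before scaling any maps.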